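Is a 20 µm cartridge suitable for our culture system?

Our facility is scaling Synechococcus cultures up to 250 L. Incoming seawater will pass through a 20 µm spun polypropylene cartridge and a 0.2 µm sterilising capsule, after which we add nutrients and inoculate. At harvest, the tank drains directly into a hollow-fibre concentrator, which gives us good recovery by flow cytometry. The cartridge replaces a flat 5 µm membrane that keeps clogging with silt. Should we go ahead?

Go ahead with the 20 µm cartridge. Fibrous prefilters cause trouble when the small cells you want must travel through them, because many get trapped despite the generous rating. In that arrangement, you would start nearer 35 µm and select by cell recovery.

You inoculate after filtration, so your Synechococcus never meet the cartridge. Any fine material it catches simply spares the sterilising capsule. Flush it before use, watch the pressure drop and replace it as the manufacturer directs. If the capsule clogs quickly, add a finer stage ahead of it.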